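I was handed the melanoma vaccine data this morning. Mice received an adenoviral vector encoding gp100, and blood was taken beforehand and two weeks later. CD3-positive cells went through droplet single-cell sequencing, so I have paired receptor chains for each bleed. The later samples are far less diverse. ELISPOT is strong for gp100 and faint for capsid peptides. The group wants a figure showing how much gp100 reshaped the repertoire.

These cells were selected on CD3 alone, so I don't know what any of them recognize. Paired chains won't change that. Clones responding to particle proteins or producer-cell residues also lower diversity, and the faint capsid ELISPOT covers only one cytokine and the peptides supplied. An empty vector might cause just as large a drop.

What I need most, then, is sequenced blood from empty-vector mice, matched for production, dose, route and schedule. I'll downsample to equal cell counts, calculate D = exp(−Σ p ln p) from clonotype frequencies p, and compare each mouse's log10(D_after/D_before) between groups. Only the excess change supports a gp100 effect. I can't borrow a control value, since the evidence is thin and comes from lentiviral vectors.

I'll also compare V/J usage and the share held by clones above 1%, which may separate the groups when diversity doesn't.

Until then, my caption will say that diversity fell after immunization, with antigen and vector contributions unresolved. ELISPOT gets its own panel as evidence that a gp100 response exists.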